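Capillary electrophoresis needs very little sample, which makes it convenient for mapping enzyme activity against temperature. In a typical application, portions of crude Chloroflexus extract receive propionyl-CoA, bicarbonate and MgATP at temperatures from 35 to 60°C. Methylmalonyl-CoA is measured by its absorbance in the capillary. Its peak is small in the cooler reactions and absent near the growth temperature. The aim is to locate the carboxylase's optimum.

Measure free methylmalonate across the series before choosing an optimum. The thioester peak reflects formation minus loss, and heating can accelerate hydrolysis enough to conceal a working enzyme. No further metabolism is required. For constant synthesis and a first-order loss constant k, the visible fraction after time t is (1 − exp(−kt))/(kt). A two-minute half-life would hide about 70% of the product of a ten-minute reaction.

Replace the bicarbonate with 40 mM NaH¹³CO₃ and quench aliquots at the start, midpoint and end. Remove solvent under nitrogen, keeping samples away from hot acid. Treat with MTBSTFA and anhydrous acetonitrile (1:1, 70°C, 30 minutes) for GC-MS. After distinguishing methylmalonate from succinate with standards, calculate its labeled signal as the m/z 290 area minus approximately 0.24 times the m/z 289 area. This should increase with time and require ATP and propionyl-CoA.

A quantitative temperature curve also needs calibrated recovery and must include surviving thioester and any downstream products. How widely such rapid hydrolysis occurs is uncertain, so determine k at each temperature by adding authentic methylmalonyl-CoA to the extract.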